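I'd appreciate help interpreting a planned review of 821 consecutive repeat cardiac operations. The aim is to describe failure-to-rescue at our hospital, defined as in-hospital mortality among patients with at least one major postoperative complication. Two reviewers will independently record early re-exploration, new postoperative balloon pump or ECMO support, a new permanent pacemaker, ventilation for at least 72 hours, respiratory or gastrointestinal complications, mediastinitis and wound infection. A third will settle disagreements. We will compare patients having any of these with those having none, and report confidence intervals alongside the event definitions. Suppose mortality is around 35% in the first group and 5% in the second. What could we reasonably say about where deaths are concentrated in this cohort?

Mortality of 35% against 5% is a sevenfold risk, or a difference of 30 percentage points. With 821 operations and a reasonable number in each group, that is far beyond sampling error. If, for illustration, 300 patients had a complication, the 95% intervals would be roughly 30% to 41% and 3% to 7%.

One might wonder whether counting balloon pumps and ECMO inflates the first figure, since they often go to patients who are close to death. That would be an artefact if those patients had not really had a major complication. But new postoperative support marks severe cardiac or respiratory failure, and death despite that support is exactly what failure-to-rescue is meant to count. Dropping the criterion would move anyone without another listed event into the uncomplicated group, misdescribing their course. Your aim is descriptive and you will report the definitions, so these patients belong where you have put them.

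The share of all deaths that falls in the complication group depends on how large that group is. With a sevenfold risk, it holds most of the deaths once it exceeds one patient in eight. If 20% of patients have a complication, they account for about 64% of deaths. At 30% the share is 75%, and at 40% it is about 82%. A list as broad as yours should comfortably exceed one in eight after repeat cardiac surgery, and your counts will give the exact share.

You could reasonably report that failure-to-rescue, as defined, was about 35%, and that deaths were strongly concentrated among patients with at least one major postoperative complication. About one in three of them died in hospital, compared with one in twenty of those with none of the listed events.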